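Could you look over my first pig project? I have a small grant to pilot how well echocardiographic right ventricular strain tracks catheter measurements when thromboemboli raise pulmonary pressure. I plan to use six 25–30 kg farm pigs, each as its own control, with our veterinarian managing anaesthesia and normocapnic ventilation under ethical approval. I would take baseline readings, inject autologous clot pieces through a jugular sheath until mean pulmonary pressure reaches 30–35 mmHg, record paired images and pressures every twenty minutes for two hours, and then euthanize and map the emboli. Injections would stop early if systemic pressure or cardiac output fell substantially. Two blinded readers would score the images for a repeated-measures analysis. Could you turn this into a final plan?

Your embolism model looks workable. Clot lysis or fading vasoconstriction could lower pressure over two hours, but pigs dissolve clots relatively slowly, and some drift is useful when you are testing whether two measurements track each other. Circulatory collapse is a risk that your stopping rule addresses, while normocapnia removes a major competing influence on pulmonary tone. Six animals will give imprecise estimates, which is acceptable for a pilot.

My main concern is whether you can obtain the images. Right ventricular longitudinal strain was designed around the human chest, where an apical four-chamber view shows the entire free wall. A pig has a keel-shaped chest, narrow rib spaces and an apex lying behind the sternum, and ventilation brings lung across the remaining window. Parasternal views are usually obtainable, but apical views are often foreshortened or incomplete. The software may still return plausible numbers, and as the ventricle dilates, its wall could leave the imaging plane, producing an error that changes with pressure. Your blinded readers could then agree closely on the same misleading clips.

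I cannot be sure this will happen in your pigs, but it is likely enough to settle before injecting any clot. Transoesophageal imaging is an uncertain rescue because porcine anatomy limits those views too, and sternotomy would alter the mechanics you want to measure. A small subxiphoid incision should bring the probe near the apex while leaving the pericardium and pleura intact.

Amend your approval now to allow that incision. In the first pig, before embolization, require three consecutive beats in which both readers can track all three free-wall segments in an unforeshortened transthoracic view. If that fails, use the surgical subxiphoid window from baseline onwards in all six, and report your findings as applying to that window. Then carry out the injections to 30–35 mmHg, twenty-minute paired recordings, embolus mapping and repeated-measures analysis as you proposed.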